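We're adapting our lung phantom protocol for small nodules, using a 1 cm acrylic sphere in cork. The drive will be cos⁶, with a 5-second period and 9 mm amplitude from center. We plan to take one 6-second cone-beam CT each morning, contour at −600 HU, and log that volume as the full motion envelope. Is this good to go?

Best answer: Not yet. Your object travels well beyond its own width, and makes the far part of that journey quickly. Regions that it only flashes through contribute to few projection angles, so they reconstruct poorly and tend to be left outside a contour.

Your 1 cm sphere covers 18 mm while favoring exhale. You could be logging little more than the exhale position, with a steady daily value making it look trustworthy.

The known behavior is for a 2 cm sphere. Its fast-scan volume equals the 4DCT maximum intensity projection up to 10 mm amplitude, and then falls abruptly, sitting from 15 mm at about 1.2 times the static volume, or no more than 40% of the envelope. Your 9 mm sounds safe, but the switch may depend on travel exceeding diameter, which for you would happen above 5 mm. That scaling is unconfirmed.

So sweep 3, 5, 7 and 9 mm, with a fast scan and a 4DCT at each. At 9 mm, a complete envelope should approach 1.9 cc, while a collapsed one might be around 0.6 cc. Adopt the morning scan only at an amplitude where the two methods agree.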